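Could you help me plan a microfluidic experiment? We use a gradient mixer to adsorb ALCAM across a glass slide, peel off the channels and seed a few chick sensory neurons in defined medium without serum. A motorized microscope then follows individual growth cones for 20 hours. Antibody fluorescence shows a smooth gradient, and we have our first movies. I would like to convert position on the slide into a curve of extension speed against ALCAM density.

Change the substrate before collecting more movies. Your antibody reports ALCAM, but growth cones may also be using proteins that the cells release onto the glass. That can flatten the curve despite sparse seeding and defined medium. The mechanism is inferred and experience varies, so film an uncoated slide to see your own baseline.

1. Replace the gradient with separate hexagonal fields of 5 nm gold dots. Begin near native membrane density, widen the spacing until attachment fails, and confirm spacings by electron microscopy.
2. Cover the glass between dots with polyethylene glycol silane. This matters most, because it removes the competing surface.
3. Treat the gold with thiol-nitrilotriacetic acid and nickel. Orient ALCAM through a membrane-proximal His tag, incubating at 1 µg/mL in PBS overnight at 4°C. Wash five times, 15 minutes each.
4. Verify that passivated areas without dots stay empty through the last frame, that axons respect field boundaries, and that neurons grow on laminin.
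5. Plot speed against 1.155 × 10⁶/d², the molecules per µm² at d nanometers if each dot holds one. Score attachment separately, since it may fall while speed holds steady.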